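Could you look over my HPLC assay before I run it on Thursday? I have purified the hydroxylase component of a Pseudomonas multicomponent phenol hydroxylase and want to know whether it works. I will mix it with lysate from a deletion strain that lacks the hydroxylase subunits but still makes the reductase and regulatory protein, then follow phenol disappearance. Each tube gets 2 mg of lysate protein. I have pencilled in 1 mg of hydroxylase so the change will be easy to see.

Start with 0.2 mg of hydroxylase, which is 0.1 mg per mg of lysate protein, and also run 0.05, 0.1 and 0.4 mg with the lysate held constant. Your deletion lysate offers only a limited pool of partners. Extra hydroxylase probably ties them up, so the overall rate can fall, and even 0.5 mg might make working protein look inactive. The ratio is borrowed from a related enzyme, so trust the range where your background-corrected rate tracks the dose. If phenol persists, go lower or add equimolar regulatory protein before blaming the purification.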